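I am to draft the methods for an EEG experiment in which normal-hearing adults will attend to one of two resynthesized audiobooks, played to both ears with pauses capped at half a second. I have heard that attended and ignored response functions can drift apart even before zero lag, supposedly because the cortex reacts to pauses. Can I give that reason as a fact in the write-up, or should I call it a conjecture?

I can state it as a fact for this kind of experiment. My sentence will be: "Pauses as brief as half a second evoke strong, attention-dependent cortical responses, which deconvolution smears into a slow shift that begins before zero lag and continues past it." That explains why simply comparing peak heights could credit the brainstem with something cortical.

The procedure follows directly. I'll identify silences longer than 490 ms in the separate audio tracks and set the EEG to zero whenever either talker has one. Timing will be preserved, both response functions will come from the same masked data, and I'll verify that their negative-lag baselines agree before measuring wave V. I won't claim that briefer gaps are harmless.

My justification for repeating passages needs more care. Different stories from one narrator can give unequal brainstem responses during passive listening, and I can say so plainly. When the competing story changes too, however, either story's acoustics could be responsible, so I won't assign that cause.

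I'll present every passage attended and ignored in counterbalanced order, and write the pause explanation without a hedge.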